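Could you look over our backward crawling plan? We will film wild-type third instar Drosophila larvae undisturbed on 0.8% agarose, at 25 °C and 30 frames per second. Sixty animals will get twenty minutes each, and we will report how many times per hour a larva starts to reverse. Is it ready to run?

You are waiting for an uncommon, short-lived behaviour, which causes trouble whenever the analysis needs several cycles in succession. Spontaneous reversals rarely exceed two waves, so people measuring backward period and phase get too little to work with. They can obtain bouts of 3–10 waves by leaving a filament of dental floss tied around the thorax.

Your reversals will be just as short, but you are counting starts. A retreat of one wave and a retreat of ten each add one to the tally, so brevity cannot change your answer, and the rarity is the very thing you want to measure. A tie would replace the natural rate with one you had imposed.

Go ahead with untouched larvae. Count each switch into backward movement and divide by the observation time, including that of animals that never reverse.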